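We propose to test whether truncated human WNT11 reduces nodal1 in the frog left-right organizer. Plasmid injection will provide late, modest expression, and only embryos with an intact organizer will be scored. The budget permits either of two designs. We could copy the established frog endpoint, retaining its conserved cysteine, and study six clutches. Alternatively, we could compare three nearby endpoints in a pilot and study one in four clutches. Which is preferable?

Review. Readers will ask whether lost nodal1 merely reflects lost tissue, but restricting scoring to intact organizers addresses that.

The first design stakes everything on a boundary established in another species. Sequence similarity is a poor guarantee for an artificial terminus, where a small displacement can greatly change protein levels, probably through altered stability. Copying the frog boundary yields a poorly accumulating human protein of 283 residues, and plasmid delivery lowers expression further. Six clutches could then give a consistent but misleadingly small effect on nodal1.

I support the second design. The better cut for one ortholog can be the worse for another, even with native sequence through the cysteine. Human WNT11 inhibits more strongly when it ends 12 residues sooner, while frog Wnt11b inhibits less.

The pilot should cover 271, 283 and one neighbour, with no appended residues. Inject equal mRNA doses into siblings, using full-length ligand and the frog inhibitor as references. Rank the human constructs by loading-corrected abundance, detected through a shared epitope, and by absent pitx2c, kept distinct from the bilateral expression typical of overactivation. Then pilot the winner as a plasmid to set embryo numbers, because even 271 is weaker than the frog reagent by that route.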